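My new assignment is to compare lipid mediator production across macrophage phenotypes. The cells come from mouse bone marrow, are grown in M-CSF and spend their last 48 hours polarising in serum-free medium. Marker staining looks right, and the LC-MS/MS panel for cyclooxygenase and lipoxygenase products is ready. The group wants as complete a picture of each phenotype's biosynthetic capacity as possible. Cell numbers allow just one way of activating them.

Above all, I should stimulate with sterile-filtered Staphylococcus aureus-conditioned medium, at 1% v/v for 3 hours. The familiar 15 minutes with 2.5 µM calcium ionophore works in human and peritoneal macrophages, but here it can release far less COX and 5-, 12- and 15-LOX product. I could mistake a poor trigger for low capacity.

Working in six-well plates, I will swap the medium for 1.5 mL PBS containing 1 mM calcium chloride, add 15 µL from a single ready-made batch and incubate at 37 °C. Every phenotype needs its own vehicle wells with 1% uninoculated broth. I will quench supernatants in 3 mL ice-cold methanol containing deuterated standards, leave them over 2 hours at −20 °C, then spin, acidify and extract on C18.

This is only a working default, because reports are mixed and some of the advantage may reflect time alone. My check is the stimulated-to-vehicle ratio for each class after protein normalisation, backed by a viability test and a stimulus blank without cells. If ratios sit near one, I will titrate concentration and exposure.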